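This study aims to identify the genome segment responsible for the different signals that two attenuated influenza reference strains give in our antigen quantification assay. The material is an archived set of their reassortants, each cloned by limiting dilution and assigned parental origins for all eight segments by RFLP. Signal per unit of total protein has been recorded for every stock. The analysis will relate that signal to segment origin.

Archived genotypes will be treated as provisional, because a dilution-cloned stock can harbor both parental copies of a segment, and additional mutations, without RFLP showing either.

We will sequence all eight segments from each measured passage and the actual parents, screening raw data for dual alleles at several informative sites and for new substitutions. Informative stocks will undergo further plaque purification, and several subclones of each will be genotyped and remeasured. A segment will be declared responsible only if signal follows it across verified clones, including independent and reciprocal reassortants.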